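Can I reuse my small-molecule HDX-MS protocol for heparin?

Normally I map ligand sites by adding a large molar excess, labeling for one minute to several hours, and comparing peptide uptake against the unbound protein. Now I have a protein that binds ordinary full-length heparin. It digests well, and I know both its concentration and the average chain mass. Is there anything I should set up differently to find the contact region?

Best answer: Yes, reverse the excess and add an earlier time point. Try roughly five protein molecules to one heparin chain, and sample within 30 seconds.

Unlike your usual ligands, full-length heparin binds several proteins at once through rather indiscriminate electrostatic contacts, and it may drive aggregation. Equal molar amounts can be enough to shield the whole sequence and wreck the peptide map. Scarce heparin can leave a distinct footprint, although perhaps only at your earliest time.

For the 5:1 mixture, heparin in mg/mL is protein in µM times chain mass in kDa, divided by 5000. Divide by 2000 instead for a companion 2:1 mixture, and include unbound protein. Establish that binding occurs in your labeling buffer, then compare all three with deuterium for uptake, coverage and envelope shape.

Use as little heparin as will give a repeatable local difference while retaining your peptides. Back off when protection is everywhere, and add gradually when it is absent. Trust most the regions that emerge first and deepen with dose, then test them by mutation.

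Reports are not unanimous, so verify the behavior with your own titration. Weak binding or physiological salt may call for more heparin.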